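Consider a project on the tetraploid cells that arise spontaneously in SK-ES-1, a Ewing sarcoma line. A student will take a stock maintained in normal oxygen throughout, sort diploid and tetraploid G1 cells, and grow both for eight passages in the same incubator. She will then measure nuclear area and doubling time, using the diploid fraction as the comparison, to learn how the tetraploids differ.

Her comparison is sound. Sorted diploids of this line develop enlarged nuclei over 6–10 passages when they come from a severely hypoxic culture. Whatever causes that change, it depends on the exposure, and diploids that were never hypoxic keep their nuclear size. Her stock has had only normal oxygen, so the sibling diploids already provide an unexposed reference.

She should passage the fractions together, image them with identical settings, and count growth from equal seeding densities. She can then report both measurements relative to the diploids, as planned.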